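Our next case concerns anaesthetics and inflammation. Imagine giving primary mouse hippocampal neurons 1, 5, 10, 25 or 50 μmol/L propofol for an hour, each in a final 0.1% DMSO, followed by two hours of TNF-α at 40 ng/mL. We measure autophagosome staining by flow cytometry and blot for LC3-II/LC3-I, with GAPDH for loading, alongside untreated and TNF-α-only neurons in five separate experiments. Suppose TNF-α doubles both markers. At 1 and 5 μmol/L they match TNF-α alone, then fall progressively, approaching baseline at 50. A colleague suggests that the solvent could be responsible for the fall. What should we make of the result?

We should conclude that propofol reduces the TNF-α-induced build-up of autophagosomes in a concentration-dependent way, and that the solvent does not explain the fall.

Our colleague's question is a natural one, because the TNF-α-only neurons received no DMSO. For the solvent to produce this pattern, however, its concentration would have to rise along with the drug's, and we held it at 0.1% throughout. Neurons given 1 μmol/L propofol saw exactly as much DMSO as those given 50 μmol/L, so it cannot account for the difference between them. The two lowest doses also tell us what that amount of solvent does. Those neurons spent about three hours in it and still doubled both markers, just as they did with TNF-α alone. Had DMSO appreciably suppressed the response, we would have seen it there.

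With staining and blotting agreeing across five experiments, we can report that propofol has no detectable effect at 1 or 5 μmol/L, blunts the rise from 10 μmol/L upwards, and nearly abolishes it at 50 μmol/L.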